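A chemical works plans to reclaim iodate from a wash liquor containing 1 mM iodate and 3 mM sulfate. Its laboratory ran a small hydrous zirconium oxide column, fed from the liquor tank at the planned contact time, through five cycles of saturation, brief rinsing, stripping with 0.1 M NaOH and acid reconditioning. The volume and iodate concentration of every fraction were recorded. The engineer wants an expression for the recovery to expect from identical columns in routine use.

The column was fed from the liquor tank, so its loading conditions were those of service. Recovery estimates go astray when concentrated pure iodate stands in for a more dilute, sulfate-bearing feed, because it leaves an alkali-resistant residue that the real feed largely does not. No such substitution occurred here, and an ordinary mass balance applies.

A fraction of volume ΔV enters carrying C₀ΔV of iodate and leaves carrying CΔV, where C₀ and C are the feed and effluent concentrations. The difference remains in the column. Summing over the loading gives the amount bound, B = Σ(C₀ − C)ΔV. Whenever sulfate displaces iodate, C exceeds C₀, and the negative term correctly lowers B.

Each alkaline fraction of concentration c and volume v then removes cv, so the total released is E = Σcv. Recovery is therefore R = E/B.

The engineer should calculate R for each cycle, show the first separately because fresh oxide can return less, and use the later values directly as the forecast.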